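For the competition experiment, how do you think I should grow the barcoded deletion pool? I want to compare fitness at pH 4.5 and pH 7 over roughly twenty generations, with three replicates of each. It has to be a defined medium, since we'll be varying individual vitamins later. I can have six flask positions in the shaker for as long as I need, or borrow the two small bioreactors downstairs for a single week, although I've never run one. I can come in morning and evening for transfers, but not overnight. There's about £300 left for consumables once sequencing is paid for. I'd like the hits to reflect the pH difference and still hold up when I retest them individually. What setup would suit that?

I'd use the six flasks with serial transfers. Two unfamiliar bioreactors won't comfortably give you three replicates in a week.

Grow 100 mL per 500 mL flask at 30 °C in filtered synthetic medium with 2% glucose and any auxotrophic supplements. Strong buffer at pH 7 can delay growth and select for buffer tolerance, so limit acidification with 2.5 g/L each of ammonium sulfate and urea, and buffer lightly. Use Na₂HPO₄/citric acid at 9.4/5.3 mM, adjusted to pH 4.5, and 16.5/1.8 mM for pH 7, matching sodium with NaCl. That should fit your budget.

Dilute morning and evening to stay below OD 1, carrying at least 1,000 cells per strain. Freeze pellets at the start and every transfer, and compare at equal generations, since pH 7 may be slower.

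Pilot it for two days first, checking for lag, precipitate and pH drift. If drift exceeds 0.2 units, transfer at lower density. Failing that, pilot 50 mM succinate plus 50 mM MOPS in both, adjusted with KOH and matched with KCl.

Retest hits against wild type under the same regime. Citrate binds metals, so check metal-related hits in another buffer. Urea use requires biotin, which matters when you vary vitamins.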